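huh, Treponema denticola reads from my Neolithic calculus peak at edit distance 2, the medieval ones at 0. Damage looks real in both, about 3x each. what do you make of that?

My bet is that the Neolithic reads come mostly from a relative of the reference, either a divergent lineage or another oral Treponema, possibly unnamed. Two mismatches in a short read is roughly 3-4%, far more than a few thousand years of mutation would give, and damage only shows that the reads are old.

1. Rule out heavier damage or longer reads by matching lengths, UDG treatment and mapping settings, then counting only transversions. If the gap vanishes, it was probably technical.
2. Map competitively against other oral treponemes, including T. putidum and ancient and modern metagenome-assembled genomes. Reads moving elsewhere suggest cross-mapping.
3. Check breadth, which at 3x should approach 95% across core genes. Even coverage with consistent differences suggests one lineage, possibly a sister species, while patchy coverage and mixed alleles suggest several taxa.

Settling the species takes assembly, probably with more than 3x, and clustering with those genomes at 95% average nucleotide identity. Until then, I'd call it T. denticola-like and avoid reading its SNPs or missing genes as change over time.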